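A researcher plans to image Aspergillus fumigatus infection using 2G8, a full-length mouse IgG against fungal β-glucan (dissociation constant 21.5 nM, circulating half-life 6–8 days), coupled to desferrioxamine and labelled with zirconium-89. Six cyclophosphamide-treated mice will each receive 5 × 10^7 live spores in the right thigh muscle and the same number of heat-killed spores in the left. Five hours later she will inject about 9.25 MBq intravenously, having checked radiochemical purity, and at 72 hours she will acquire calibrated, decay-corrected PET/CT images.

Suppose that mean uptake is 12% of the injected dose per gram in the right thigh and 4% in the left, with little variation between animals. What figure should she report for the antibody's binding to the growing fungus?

Picture what the antibody meets in each thigh. At five hours, the live spores are swelling and approaching germination. Over the next three days, in an immunosuppressed mouse, they form hyphae that invade vessels and destroy muscle. The heat-killed spores never grow, and provoke a much milder lesion. Meanwhile, the antibody is still circulating abundantly, since 72 hours is only about half of one half-life.

On each pass through the right thigh, it encounters leaky vessels, oedema and necrotic tissue with poor drainage. It can escape and linger there without ever touching β-glucan. If a phagocyte takes it up, the zirconium stays behind. PET counts all of these molecules, along with those in local blood, exactly as it counts antibody bound to hyphae.

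Could this account for the difference? It would need to add 8% of the injected dose per gram. As a rough estimate, irrelevant IgG can reach several percent to around ten percent per gram in inflamed tissue, so it could explain much or even all of the gap. Specific binding is plausible, but a 21.5 nM dissociation constant does not tell us its share. Subtracting the left thigh does not help, because live infection changes both the amount of target and the leakiness. Dead spores may also bind some antibody themselves.

She therefore has no figure to report for specific binding. She can report total uptake of 12% versus 4% of the injected dose per gram, a threefold ratio, but should not call either the 12 or the 8-point difference fungal binding. To measure that, she needs an irrelevant, isotype-matched IgG, identically labelled and given at the same protein dose to identically infected mice. The excess of 2G8 over that control in the live-infected thigh, allowing for blood levels, would estimate specific binding, and it could be small.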